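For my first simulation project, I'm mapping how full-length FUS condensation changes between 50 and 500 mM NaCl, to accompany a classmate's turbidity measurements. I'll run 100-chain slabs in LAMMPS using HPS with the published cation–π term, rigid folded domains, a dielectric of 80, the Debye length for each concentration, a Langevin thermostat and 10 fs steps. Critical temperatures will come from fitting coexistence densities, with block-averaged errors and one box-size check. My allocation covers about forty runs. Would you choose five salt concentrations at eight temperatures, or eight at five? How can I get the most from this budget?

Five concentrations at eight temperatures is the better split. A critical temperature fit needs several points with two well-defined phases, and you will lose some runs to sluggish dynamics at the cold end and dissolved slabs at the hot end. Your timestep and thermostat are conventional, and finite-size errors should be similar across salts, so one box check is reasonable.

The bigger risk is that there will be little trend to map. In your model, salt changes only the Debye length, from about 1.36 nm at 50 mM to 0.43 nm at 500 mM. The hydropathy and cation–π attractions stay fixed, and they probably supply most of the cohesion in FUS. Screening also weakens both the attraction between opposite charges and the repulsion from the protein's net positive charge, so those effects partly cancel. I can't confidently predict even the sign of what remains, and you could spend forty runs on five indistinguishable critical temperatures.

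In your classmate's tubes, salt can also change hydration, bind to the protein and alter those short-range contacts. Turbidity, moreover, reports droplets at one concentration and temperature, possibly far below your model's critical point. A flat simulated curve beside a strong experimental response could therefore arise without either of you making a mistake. Before blaming such a mismatch on missing chemistry, though, ask whether the model gives the right strength to the physics it does include. If its charges count for too little against the contacts, it will understate even the effect of screening.

Start with 50 and 500 mM at six temperatures each. If they differ clearly, in the same direction as the turbidity, fill in three intermediate salts.

If they are indistinguishable, the remedy comes from numerical experiment, and theory would not supply it. The model tends to underweight electrostatics in proteins like FUS, and roughly quadrupling the Coulomb prefactor can shift the critical temperature by a few percent. Rerun the endpoints with a dielectric of 20 and unchanged Debye lengths. Support for that value is slim, so require a resolved shift matching your classmate's trend before adding two intermediate salts at six temperatures. That leaves four runs for the box check. Report the curve as qualitative and state the tuning.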